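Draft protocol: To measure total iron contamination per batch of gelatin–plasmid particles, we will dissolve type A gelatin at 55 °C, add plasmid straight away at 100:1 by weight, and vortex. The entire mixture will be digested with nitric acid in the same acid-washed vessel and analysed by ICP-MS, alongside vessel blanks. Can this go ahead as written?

Comments: Iron from the labware is the obvious concern, and acid washing and blanks cover it. The draft also assembles a polymer while it is still hot from dissolving, which can change its packing, possibly because it is unfolded. Gelatin mixed with plasmid at 55 °C does give particles over twice as large as at 37 °C, and far less uniform.

To mislead us, though, that must affect either the quantity measured or the portion sampled. Here everything in the vessel is digested, and large particles leave the same total iron as small ones. Cooling before mixing matters when size matters, so this assay can proceed unchanged.

1. Dissolve the gelatin at 55 °C.
2. Add plasmid and vortex.
3. Digest the whole mixture, measure iron, and subtract the blank.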